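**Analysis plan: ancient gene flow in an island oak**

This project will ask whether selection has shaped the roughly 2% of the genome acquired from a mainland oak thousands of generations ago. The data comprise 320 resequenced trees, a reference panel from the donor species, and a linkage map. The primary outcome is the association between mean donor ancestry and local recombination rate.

We will build maps with three callers, using mean posteriors and multiple thresholds. Maximal overlap Haar wavelet coefficients will be correlated at each scale, between maps and then with recombination. Only results consistent throughout will support selection.

Small windows are unsuitable because averaged maps of ancient, uncommon ancestry correspond weakly at tens to hundreds of kilobases. We anticipate close correspondence only above several megabases, but must verify this for oaks. Negative fine-scale correlations will be flagged as possible caller or threshold artifacts, since low recombination makes tracts easier to detect.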